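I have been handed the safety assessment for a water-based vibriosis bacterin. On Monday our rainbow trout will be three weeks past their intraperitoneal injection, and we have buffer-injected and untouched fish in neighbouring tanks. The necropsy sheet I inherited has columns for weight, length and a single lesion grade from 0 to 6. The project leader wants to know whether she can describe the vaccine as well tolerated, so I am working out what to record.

Ordinarily I would assign Speilberg grades, but these mainly measure adhesions and count pigment only at 5–6. Trout develop pigment without adhesions, perhaps half of them after plain bacterin. That estimate rests on thin evidence, so I will compare my own counts with both controls.

I will grade pigment and adhesions separately as 0 (none), 1 (single), 2 (moderate) or 3 (extensive), checking the fat beneath the injection site. All these scores miss fluid and microscopic fibrin, so I will also note distension before cutting, record fluid, and stain injection-site and organ sections with martius scarlet blue.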